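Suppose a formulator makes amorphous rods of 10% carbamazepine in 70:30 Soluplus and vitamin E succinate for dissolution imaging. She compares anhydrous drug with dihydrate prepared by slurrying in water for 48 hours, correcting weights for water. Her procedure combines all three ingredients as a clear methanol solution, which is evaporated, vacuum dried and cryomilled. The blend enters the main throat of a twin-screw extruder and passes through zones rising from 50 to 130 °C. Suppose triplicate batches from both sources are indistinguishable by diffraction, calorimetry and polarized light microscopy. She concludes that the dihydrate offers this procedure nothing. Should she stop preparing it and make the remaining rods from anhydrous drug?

What could the dihydrate offer in the first place? Its lattice water could be released in the heated barrel. That might plasticize the polymer, and dehydration might leave a disordered drug that dissolves into the melt more easily. But both effects need the dihydrate to reach the extruder.

Does it get there? I don't think so. She dissolves everything in methanol, and a clear solution has no crystal lattice left. The hydrate water just joins the solvent. It amounts to about 1.5% of the solids by weight, and evaporation and vacuum drying should remove most of it. Both sources should give essentially the same feed. So I would expect matching rods even if feeding intact dihydrate were very helpful.

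Could a real difference be hiding from her instruments? Tiny surviving seeds could escape all three methods. But carbamazepine dissolves well in methanol, so I doubt any outlast full dissolution. Could leftover water differ? A sizeable difference should shift the glass transition, and her calorimetry matches. Moisture picked up during cryomilling would affect both arms alike. Could slurrying wash out an impurity that matters for dissolution? That is possible, but unlikely with pharmaceutical grade drug, and nothing here points to it.

Does the dissolving step undermine her conclusion, then? No. She claims only that the dihydrate offers this procedure nothing, and the remaining rods will go through that same step. Her comparison can't tell me about extruding dihydrate directly from a dry blend. She doesn't need that answer to make these rods.

I am confident she can stop preparing the dihydrate. She should make the remaining rods from anhydrous drug, using the same methanol procedure.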